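Maize kernels sit in flasks at 31°C when breeders test their resistance to fungal contamination. At 35°C, a seemingly excellent line can do as badly as a susceptible one, probably because its defences falter while the fungus carries on.

Now consider neuroscientists comparing activity patterns in real and simulated navigation cells. They must choose which moments to analyse. Taking the most active ones favours the recordings, while a random draw favours simple simulations. Kernels and neurons share no mechanism here, but in both, a setting applied to everyone helps to pick the winner.

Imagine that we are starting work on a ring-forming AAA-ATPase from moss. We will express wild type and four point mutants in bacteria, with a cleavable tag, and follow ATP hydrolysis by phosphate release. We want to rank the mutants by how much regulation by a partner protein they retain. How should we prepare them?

Any single protocol would give us one view of five proteins that may each work best after different handling. Our purification buffer would act like the incubator setting or the sampling rule. A competent mutant might come last, or a faulty one might look as reassuring as that maize.

In another AAA-ATPase, the presence of ADP during purification can restore a mutant's lost response to its partner or uncover excessive basal activity. Why is unsettled, and for moss it remains a suspicion. Unlike the neuroscientists, though, we can't revisit our choice at the end, because briefly supplying ATP doesn't wipe out that enzyme's purification history.

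So our pilot begins with dividing the cells for all five proteins. We purify one portion without nucleotide and the other with 1 mM ADP at every stage. We record yields, quantify by dye assay, and match final ADP in the reactions. Then we measure rates with and without saturating partner, rank against wild type within each condition, and report both rankings if they differ.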